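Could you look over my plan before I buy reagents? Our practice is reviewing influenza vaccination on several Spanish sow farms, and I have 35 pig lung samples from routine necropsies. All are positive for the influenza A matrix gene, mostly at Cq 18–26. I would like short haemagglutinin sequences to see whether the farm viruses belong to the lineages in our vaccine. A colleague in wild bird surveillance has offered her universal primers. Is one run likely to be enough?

Probably not with those primers. Avian-validated pairs can miss most European swine samples despite high loads, apparently through mismatch. Align recent regional avian-like H1, human-like H1, pandemic H1 and H3 sequences separately. Give each lineage its own pair, covering 180–230 bases across the cleavage site, with minimal degeneracy and well-matched 3′ ends. Combine them at 0.2 µM per primer in one-step RT-PCR, then gel-purify and sequence. Evidence is limited, so try lungs representing every lineage first. These reads will identify lineage, but finer comparison with your vaccine needs longer sequences.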